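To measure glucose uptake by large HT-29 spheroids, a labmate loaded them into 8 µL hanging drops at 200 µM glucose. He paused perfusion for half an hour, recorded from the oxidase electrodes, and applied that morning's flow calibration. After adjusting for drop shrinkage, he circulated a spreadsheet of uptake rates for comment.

These rates could be far too low. The electrodes sense peroxide, which accumulates in some unperfused setups and masks falling glucose. He should test his using an enzyme-free electrode and drops without spheroids.

Substantial peroxide calls for a two-species model and recordings lasting hours. He should fit background-subtracted current, multiplied by the remaining volume fraction, to a·exp(−kP·t) + c·exp(−kt). A peroxide-only run identifies kP, leaving k as the glucose depletion constant for spheroid and enzyme together. Support for this model is limited, so he should confirm depletion with a glucose assay.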